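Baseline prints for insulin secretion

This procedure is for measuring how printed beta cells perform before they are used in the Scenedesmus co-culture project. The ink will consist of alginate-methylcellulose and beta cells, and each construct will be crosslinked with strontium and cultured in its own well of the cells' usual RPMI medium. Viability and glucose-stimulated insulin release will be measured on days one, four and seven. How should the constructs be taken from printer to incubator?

Use direct transfer. An intermediate five-minute soak in TRIS-phosphate medium is needed when strontium-crosslinked Scenedesmus is bound for the RPMI co-culture blend, because those algae otherwise fail to grow and lose measurable photosynthesis within four days. These baseline prints contain only beta cells, so there are no algae to protect.

1. Warm the usual medium before printing, so that finished constructs do not have to wait for it.

2. Crosslink in 70 mM SrCl₂ for ten minutes. Consistent timing keeps the gels comparable between wells.

3. Remove the bath thoroughly, to limit how much crosslinker is carried into the culture.

4. Add the usual RPMI medium straight away, so that the cells have nutrients and the gel does not dry out.

5. Incubate under the cells' normal conditions and feed all wells on one schedule, since feeding history can affect secretion.

6. Measure viability and insulin release on the planned days, and record these values as the baseline.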